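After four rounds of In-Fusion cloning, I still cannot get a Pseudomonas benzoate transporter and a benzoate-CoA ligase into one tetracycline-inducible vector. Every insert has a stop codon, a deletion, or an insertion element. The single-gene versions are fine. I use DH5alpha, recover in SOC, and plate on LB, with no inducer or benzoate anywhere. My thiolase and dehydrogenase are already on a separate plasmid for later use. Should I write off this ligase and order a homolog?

Blaming that particular ligase would probably send you through the same failures with a new gene. Any effective activator could do this once it is paired with the transporter. An uninduced promoter still makes some protein, and yeast extract can contain benzoate derivatives. Your correct clones are probably parking their scarce CoA in a product that DH5alpha cannot break down.

Copy your thiolase and dehydrogenase into this vector first, then insert the transporter and ligase. Using host cosubstrates, they convert benzoyl-CoA into thioesters that hydrolyze more readily and give CoA back. They need not be fast, since so little substrate is coming in. The plasmid grows, but your odds should improve, and you can leave the other copies where they are.

Then make sure that you have not selected another dud. Measure thioester formation, and run induced and uninduced benzoate growth curves at several concentrations against a no-transporter control.

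This advice rests on qualitative cloning experience. To check the proposed cause, see whether your old assembly fares better with defined recovery medium and plates.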